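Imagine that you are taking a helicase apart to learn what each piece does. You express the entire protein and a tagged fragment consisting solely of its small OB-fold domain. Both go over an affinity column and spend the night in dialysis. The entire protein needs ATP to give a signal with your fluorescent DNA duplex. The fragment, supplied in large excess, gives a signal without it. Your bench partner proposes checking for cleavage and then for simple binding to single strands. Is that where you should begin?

Yes, and let us see why. There is a circumstance in which I would stop you. When a shortened helicase contains the RecA-like motor, it may bring nucleotide all the way from the cell into your cuvette, even though the intact protein does not. We have only a little indirect evidence for that, but enough to warrant comparing A260/A280 ratios, dialyzing longer and asking whether the need for ATP reappears.

Now look at what you cloned. It is the OB fold alone, a domain that commonly binds single-stranded nucleic acid. The Walker motifs and the rest of the ATPase site were left behind. This fragment has no motor in which to store ATP or with which to spend it.

So follow your partner's advice. Run the DNA on a denaturing gel and look for pieces, which would reveal a nuclease. If the strands are whole, titrate the fragment against single-stranded and duplex DNA. A strong preference for single strands, with opening at concentrations sufficient to coat them, supports passive melting. The protein catches the ends as they fray and keeps them apart.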